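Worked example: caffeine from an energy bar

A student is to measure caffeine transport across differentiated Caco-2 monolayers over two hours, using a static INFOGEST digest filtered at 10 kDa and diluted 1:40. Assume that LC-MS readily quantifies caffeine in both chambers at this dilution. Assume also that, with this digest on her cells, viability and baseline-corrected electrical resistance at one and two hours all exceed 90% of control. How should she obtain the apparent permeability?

She can use the standard calculation with her existing preparation. The case that calls for caution is a 10 kDa filtrate diluted only 1:10, which lowers Caco-2 resistance within 2–4 hours, usually while MTT viability looks normal. Leakage may then be mistaken for absorption, and 3 kDa filtration is the default remedy. Because laboratories differ in what they find, each digest needs checking on the cells that will receive it.

Here that check is already satisfied. Caffeine is measurable at 1:40, and viability and both resistance readings clear the conventional 80% threshold. A tighter filter would add work and another recovery measurement without solving any problem.

She should sample the basolateral chamber at intervals, correct for the volume withdrawn and plot cumulative caffeine against time. The apparent permeability is Papp = (dQ/dt)/(A × C₀), where dQ/dt is the initial linear slope, A is the insert area and C₀ is the starting apical concentration. With routine resistance and viability controls in place, she should proceed at 10 kDa and 1:40.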